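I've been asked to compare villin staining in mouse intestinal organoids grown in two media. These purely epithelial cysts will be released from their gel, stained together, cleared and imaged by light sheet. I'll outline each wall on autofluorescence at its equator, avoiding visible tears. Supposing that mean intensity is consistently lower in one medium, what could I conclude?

A gut wall will be handled, washed and then judged whole by its appearance. That can mislead when one layer slips off and leaves another looking like the true surface. Cleared intestine can shed its outer muscle and myenteric plexus this way, so nerve measurements there need a 3D surface inspection, as well as trimming of bright incoming axon bundles.

But hidden peeling requires a second tissue layer. My cysts are a single sheet of epithelium, with no muscle coat, plexus or mesenteric nerves. Losing part of that sheet would leave a hole, which I already avoid.

I'll outline the walls as planned, blind to medium, and compare means across independent cultures. A consistent drop would support less villin staining per volume of epithelium in that medium, and I'll report it as such.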